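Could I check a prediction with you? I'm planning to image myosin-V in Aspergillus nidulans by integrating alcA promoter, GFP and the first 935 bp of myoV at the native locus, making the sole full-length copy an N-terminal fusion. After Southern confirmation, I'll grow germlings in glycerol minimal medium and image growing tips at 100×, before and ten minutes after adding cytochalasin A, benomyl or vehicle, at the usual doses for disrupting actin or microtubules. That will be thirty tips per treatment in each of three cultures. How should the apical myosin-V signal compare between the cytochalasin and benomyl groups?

The signal begins with alcA transcription, which glycerol permits without strong induction, so excess fusion protein is unlikely to obscure the tip. Integration also leaves a truncated copy, but its roughly 310 residues lack GFP, a complete motor and the cargo-binding tail, so it should contribute nothing.

GFP beside the motor domain could disable the protein. However, myosin-V generally tolerates N-terminal tags, and because this is the only full-length copy, serious impairment would show as slow, wide hyphae. Wild-type growth on glycerol would settle that concern.

The fusion then travels along actin and gathers with vesicles at the apex. Cytochalasin removes its means of concentrating there, releasing still-fluorescent protein into the cytoplasm. Benomyl could drain the same pool indirectly by cutting long-range vesicle supply, but erasing it would require apical actin and local recycling to fail within ten minutes. Germlings can sustain slower polarized growth without microtubules, so that is unlikely.

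The apical signal should therefore be much weaker after cytochalasin A than after benomyl. Cytochalasin should disperse the spot, bringing the background-subtracted ratio of apical to subapical intensity towards one. Most benomyl-treated tips should retain a clear accumulation, possibly somewhat dimmer or broader than with vehicle.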